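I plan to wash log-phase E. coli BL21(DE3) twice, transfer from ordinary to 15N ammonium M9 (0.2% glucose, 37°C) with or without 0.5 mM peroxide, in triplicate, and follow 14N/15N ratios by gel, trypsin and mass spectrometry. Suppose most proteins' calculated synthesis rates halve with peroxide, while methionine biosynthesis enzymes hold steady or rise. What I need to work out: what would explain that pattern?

After the transfer, existing protein remains 14N, while new protein is built mainly from 15N once the small amino acid pools have turned over. The heavy-to-light ratio of each tryptic peptide therefore measures new protein relative to old, and its rise over time gives a synthesis rate. Both forms travel together through the gel and digestion, so losses largely cancel.

Could 15N itself slow the cells enough to matter? Nitrogen isotope effects on reaction rates are generally a few percent at most, and E. coli grows nearly normally on 15N ammonium. Both sets of cultures also receive the same label and washes. A small, shared effect cannot produce a twofold difference with peroxide or spare one pathway, so the comparison stands.

The general halving fits oxidative stress. Peroxide at 0.5 mM damages iron-sulfur and mononuclear iron enzymes, restricts amino acid supply and slows translation and growth until the cells clear it. Against that background, an enzyme whose synthesis holds steady has roughly doubled its share of new protein, and one that rises is favoured still more.

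Methionine is a likely pathway to respond this way. In M9 without methionine or vitamin B12, the cells depend on MetE for the final biosynthetic step, and MetE is readily inactivated during oxidative stress. Less methionine means less S-adenosylmethionine, the corepressor for MetJ, so repression of the met genes lifts. MetR, with homocysteine, can further stimulate metE expression.

The best explanation is that peroxide slows overall protein synthesis while creating a methionine shortage, and the cells compensate by directing more of their remaining capacity into methionine biosynthesis enzymes. This can happen even while methionine production itself remains depressed.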